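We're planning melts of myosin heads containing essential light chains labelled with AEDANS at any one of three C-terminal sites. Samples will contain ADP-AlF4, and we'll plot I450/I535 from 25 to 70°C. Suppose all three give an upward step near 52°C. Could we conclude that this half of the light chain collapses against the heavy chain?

Best answer: People will point out that fluorescence fades with temperature, but your ratio cancels uniform dimming.

Notice instead that all your probes travel on the same removable part. When such a part comes away, every site can acquire new surroundings at once, and these needn't be more exposed. Agreement among sites favours a wholesale event without telling you which one. You might describe the two chains packing closer just when they are separating.

Although the spectra behind this are few, AEDANS on the isolated light chain can be about 5 nm bluer than on the head. The likelier reading of your step is thus dissociation accompanying the melting of the regulatory domain.

For each site, excite at 365 nm and compare the free chain's spectrum with that of the unheated complex. Then run the free chain over the same temperatures. Where it is bluer and has no transition, assign the step to probable release. Where free and bound spectra coincide, release alone won't explain it.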